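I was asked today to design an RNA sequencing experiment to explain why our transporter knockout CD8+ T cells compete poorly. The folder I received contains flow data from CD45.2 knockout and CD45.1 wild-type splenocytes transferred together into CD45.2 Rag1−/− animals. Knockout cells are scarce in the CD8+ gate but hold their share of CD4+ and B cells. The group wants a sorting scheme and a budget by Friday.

Even between wild-type donors, CD45.1 cells can gain a two- to tenfold lead in these hosts among CD8+ cells alone. I might be budgeting to sequence a strain difference, and the level CD4+ and B cells cannot reassure me.

Since the evidence is narrow, I need our own baseline first. I'll request parallel knockout and wild-type littermate transfers, matching competitors, recipients, sex, dose and endpoint. I'll compute each recipient's log2 fold change from input in the CD8+ CD45.2/CD45.1 ratio. Sequencing goes ahead if the knockout mean minus the littermate mean is convincingly negative.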